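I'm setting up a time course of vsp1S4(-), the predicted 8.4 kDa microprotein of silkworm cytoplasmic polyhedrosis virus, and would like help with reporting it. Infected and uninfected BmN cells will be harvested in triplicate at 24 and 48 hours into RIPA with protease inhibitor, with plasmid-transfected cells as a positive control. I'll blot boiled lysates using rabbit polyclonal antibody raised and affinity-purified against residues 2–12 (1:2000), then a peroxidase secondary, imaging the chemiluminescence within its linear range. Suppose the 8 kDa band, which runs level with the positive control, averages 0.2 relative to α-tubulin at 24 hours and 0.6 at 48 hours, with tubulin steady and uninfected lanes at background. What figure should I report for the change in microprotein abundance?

Between the cell and your final ratio, the microprotein first has to dissolve in RIPA. Cypovirus polyhedra resist this buffer, so any microprotein trapped in them would be left behind, probably more so at 48 hours. A substantial share would have to be trapped to alter the result, however, and nothing here suggests that this protein is occluded. Such loss would make your increase an underestimate, and describing the measurement as RIPA-extractable protein covers it.

An 8 kDa protein can also run off the gel or pass through the membrane. With both time points on the same blot, that should remove a similar fraction from each and cancel in the comparison, as does its different transfer efficiency from tubulin. A Tricine gel and a 0.2 µm membrane will help preserve the signal.

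The antibody sees only molecules retaining residues 2–12, so it could miss processed forms, but there is no indication of processing that changes with time. Co-migration with the positive control and clean uninfected lanes support the band's identity, while steady tubulin and linear detection support taking the ratio.

Report an approximately threefold increase in tubulin-normalized vsp1S4(-) in RIPA lysates from 24 to 48 hours (0.6 divided by 0.2, or a 200% increase), with the spread from your triplicates. Describe it as undetected in uninfected cells, without calculating a fold change against them. The values 0.2 and 0.6 are relative signals and do not give molar amounts compared with tubulin.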